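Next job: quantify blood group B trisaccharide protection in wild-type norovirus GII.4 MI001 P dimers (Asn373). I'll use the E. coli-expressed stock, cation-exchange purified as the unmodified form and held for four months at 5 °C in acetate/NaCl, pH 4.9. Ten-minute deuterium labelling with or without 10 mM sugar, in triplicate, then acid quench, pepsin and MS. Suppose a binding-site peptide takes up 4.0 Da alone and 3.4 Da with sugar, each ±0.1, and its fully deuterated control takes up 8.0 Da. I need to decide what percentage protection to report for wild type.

My first question is whether this stock is still wild type. Asn373 in GII.4 P domains can deamidate to isoaspartate, weakening sugar binding, and purification four months ago only establishes the starting state. However, the reaction proceeds through a succinimide whose formation requires backbone amide deprotonation, so cold and mild acid both slow it greatly. If I assume a half-life of a few days at 37 °C and neutral pH, cooling buys roughly thirtyfold or more, and pH 4.9 perhaps another hundredfold. That gives a half-life of many years and a few percent conversion at most. Halving the apparent protection would take something like half the protein being modified, so I dismiss storage as a material problem. Ten minutes of labelling adds almost nothing.

I also consider occupancy. These sugars bind with millimolar affinity, so 10 mM need not saturate the sites. That makes my figure specific to this concentration, without making it wrong.

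The uptake difference is 0.6 Da, with an uncertainty of about 0.14 Da if the errors are independent. Dividing by the 8.0 Da fully deuterated control accounts for back-exchange and gives 50.0% deuteration alone and 42.5% with sugar.

I would report 7.5% protection for wild type, defined as a fall of 7.5 ± 1.8 percentage points in normalised deuteration for this peptide at ten minutes with 10 mM B trisaccharide. The same result is a 15% reduction relative to unbound uptake, so I would state the denominator explicitly.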